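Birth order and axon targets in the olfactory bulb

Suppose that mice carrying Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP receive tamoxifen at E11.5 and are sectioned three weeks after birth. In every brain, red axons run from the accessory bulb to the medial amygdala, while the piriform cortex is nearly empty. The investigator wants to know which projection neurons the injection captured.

A tagged neuron is visible only if its cell type expresses the reporter detectably. TRE-tdTomato-sypGFP barely labels main bulb mitral cells, so a mixed early-born population looks accessory-specific in every animal. Before interpreting the empty cortex, induce at E12.5, when mitral tagging peaks. If mitral axons remain undetectable, their absence at E11.5 is uninformative. Then repeat the E11.5 induction with a reporter at another locus, such as ROSA26-TRE-mGFP, keeping drivers and dose fixed. Accept projections traceable to labeled mitral cells, and treat their absence with the first reporter as a likely detection failure.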